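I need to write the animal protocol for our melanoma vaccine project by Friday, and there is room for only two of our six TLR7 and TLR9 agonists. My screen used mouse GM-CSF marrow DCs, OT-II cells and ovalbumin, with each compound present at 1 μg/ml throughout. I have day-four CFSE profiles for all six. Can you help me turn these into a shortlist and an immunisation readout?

The usual move is to advance the two compounds giving the most division, but that number confounds stimulation with suppression. These DCs already prime well, and your agonists make them release nitric oxide and prostaglandin E2 (PGE2), which arrest or kill T cells. Leave the shortlist open until you have done the following.

1. Seed 48-well plates with 1×10^5 DCs and 5×10^5 labelled OT-II cells per well. Test vehicle and every agonist with and without 25 μg/ml ovalbumin.

2. From setup, run each condition with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both inhibitors. This matters most. NO synthase blockade alone does little and cyclooxygenase blockade helps modestly, whereas together they act synergistically.

3. Include an uninhibited series with 0.1 μM cognate peptide to separate compounds that all extinguish the protein response.

4. On day four, record CFSE dilution, live counts and CD4 death, including in antigen-free wells, where TLR7 agonists can also kill.

5. Assay supernatants from days three to four for PGE2 and IFN-γ by ELISA and nitrite by Griess reaction. If rescue is partial, titrate the inhibitors against the remaining nitrite and PGE2.

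6. Divide each response by antigen alone in the same arm, because the inhibitors lift that baseline too.

7. Shortlist using both rescued stimulation and uninhibited suppression. The rescued leader can disappoint in animals, so include a stimulatory compound with weak suppression and low mediator output. Evidence for this predictor is thin and correlative.

8. Check durability with 5×10^3 T cells and 1×10^5 DCs for two weeks, refreshing the medium. Add congenic reference cells at harvest. The count is (target events ÷ reference events) × reference cells added.

Schedule the mouse expansion readout around day eleven, since day four can hide differences. Omit the inhibitors from the animal protocol, as they are only assay tools.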